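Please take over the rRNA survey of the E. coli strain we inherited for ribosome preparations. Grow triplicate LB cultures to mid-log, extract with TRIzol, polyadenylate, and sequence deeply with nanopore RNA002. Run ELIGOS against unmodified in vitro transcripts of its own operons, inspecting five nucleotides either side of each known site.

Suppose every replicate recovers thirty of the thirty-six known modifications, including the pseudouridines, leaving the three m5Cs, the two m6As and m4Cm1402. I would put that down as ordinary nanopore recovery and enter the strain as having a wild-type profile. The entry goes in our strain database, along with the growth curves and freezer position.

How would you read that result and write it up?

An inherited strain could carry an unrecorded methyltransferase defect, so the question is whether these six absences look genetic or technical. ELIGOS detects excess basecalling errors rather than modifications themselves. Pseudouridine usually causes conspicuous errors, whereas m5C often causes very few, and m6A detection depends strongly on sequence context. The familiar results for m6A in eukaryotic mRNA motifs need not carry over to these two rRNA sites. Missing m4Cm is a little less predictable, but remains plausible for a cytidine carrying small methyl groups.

Plausible misses are not necessarily the usual misses, however. One lost enzyme could sit among five blind spots, so we need to know which individual sites a normal strain shows. That cannot be worked out from the sequence and rests on a small amount of experimental data. With RNA002 and ELIGOS, 23S m6A2030 ordinarily gives a call, while m6A1618, the m5Cs and m4Cm1402 do not. Five absences are uninformative, but the sixth points to reduced RlmJ activity. Laboratories do not all recover the same sites, so it remains a candidate until checked.

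I would not enter the strain as wild type yet. Record thirty sites as detected, five as undetermined and A2030 as possibly unmethylated or undermethylated. Then test A2030 with a site-specific assay such as SELECT, alongside a known wild type, before finalising the entry.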